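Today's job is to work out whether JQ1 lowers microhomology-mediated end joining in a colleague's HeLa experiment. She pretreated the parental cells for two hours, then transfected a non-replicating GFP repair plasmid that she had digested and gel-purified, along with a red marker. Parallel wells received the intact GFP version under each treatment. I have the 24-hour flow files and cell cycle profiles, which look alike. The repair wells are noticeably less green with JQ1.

Most people would start by comparing normalized repair between drug and vehicle, and I think that is right here. I pause only because a BET inhibitor can make a chromosomally integrated reporter glow without any nuclease, disguising a loss of repair. With an EJ2-GFP line, I would want drug-treated wells lacking I-SceI before believing the ratio.

These are parental cells, though. They contain no integrated cassette for the drug to light up, and the substrate was cut in a tube and does not replicate. I have no reason to change assays.

For each well, I will get F by multiplying green cell count by mean green intensity and dividing by the same product for red. Then I will take 100 × F(cut)/F(intact) for each treatment and compare JQ1 with vehicle. The intact wells account for any general dimming of expression, and the matching profiles argue against a cell cycle explanation. If the decrease remains, I will write that JQ1 inhibits this pathway on plasmid DNA, leaving chromosomal breaks as an open question.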